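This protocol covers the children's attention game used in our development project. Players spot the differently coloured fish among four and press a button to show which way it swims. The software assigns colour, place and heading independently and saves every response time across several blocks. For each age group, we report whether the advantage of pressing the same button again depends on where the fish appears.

1. Before cleaning the data, label each trial's button, colour and place relative to each of the previous eight. Looking back only once can make priming seem tied to one place even when older presses help elsewhere.
2. Model response time on all these labels together, with button-by-place interactions and effects varying by child. This separates each lag's contribution.
3. Obtain the switch-minus-repeat saving at different places for lag one and for a preregistered older range, and test the gap. Call priming strictly local only when both confidence intervals exclude a meaningful saving. Delayed transfer is not well established, so check each age group.
4. Build a history score by adding +0.5 for each earlier matching press and −0.5 for each mismatch, weighted by λ^(lag−1) and a spatial weight. Try equal weights everywhere, weight at the same place only, and exp(−distance/σ). Fit retention λ and range σ per child and compare AIC, because testing only the extremes would hide a gradual decline.
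5. Predict held-out blocks and plot predicted against observed savings by lag. The best-ranked model can still overfit or misplace transfer in time.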